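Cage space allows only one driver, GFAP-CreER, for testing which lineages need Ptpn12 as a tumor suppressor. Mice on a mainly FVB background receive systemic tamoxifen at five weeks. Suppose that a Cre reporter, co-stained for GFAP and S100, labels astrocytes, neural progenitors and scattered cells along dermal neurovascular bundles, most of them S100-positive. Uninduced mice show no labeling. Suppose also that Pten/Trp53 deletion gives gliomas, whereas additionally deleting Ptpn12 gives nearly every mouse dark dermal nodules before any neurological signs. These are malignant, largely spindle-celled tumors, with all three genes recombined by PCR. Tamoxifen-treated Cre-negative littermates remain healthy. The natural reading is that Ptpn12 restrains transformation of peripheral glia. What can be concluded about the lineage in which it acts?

The glial reading requires that the tumors arise from induced recombination, depend on Ptpn12 loss, and originate in peripheral glia.

Healthy Cre-negative littermates exclude tamoxifen alone, the unlabeled uninduced mice argue against leakiness, and tumor PCR supports descent from Cre-expressing cells. Earlier death from glioma is unlikely to conceal equally rapid skin tumors in the double mutants, since the nodules precede neurological signs. Ptpn12 loss therefore promotes or accelerates these tumors when Pten and Trp53 are absent.

The origin is less secure. It rests on the driver's glial reputation and on S100-positive labeled cells beside dermal nerves. Schwann cells fit that description, but melanocytes also express S100, and melanocytic cells and their precursors can lie along neurovascular bundles. A GFAP transgene need not follow endogenous GFAP exactly, and some labeled cells are S100-negative. Even if most are glia, a minority could found every tumor.

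The tumors themselves do not resolve this. Spindle cells occur in both malignant nerve sheath tumors and melanoma. Their darkness suggests melanin, but FVB mice are albino through a tyrosinase defect. Unless the mixed background has supplied a functional allele, melanin is unlikely, and blood becomes the better explanation. An albino background would also leave any labeled melanocytes unpigmented and easy to overlook.

A blood-filled, malignant spindle-cell tumor of the dermis suggests angiosarcoma. Neurovascular bundles contain vessels as well as nerves, so the S100-negative labeled cells could include endothelial cells or their precursors. Hemorrhage into a nerve sheath tumor remains possible, and recombination PCR cannot distinguish these cases.

Ptpn12 thus restrains tumor formation in a GFAP-CreER-targeted population that has not been shown to be glial and may well be vascular. Lineage assignment should await staining of the existing tumors and reporter skin for CD31 and ERG alongside SOX10, which needs no additional cages.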